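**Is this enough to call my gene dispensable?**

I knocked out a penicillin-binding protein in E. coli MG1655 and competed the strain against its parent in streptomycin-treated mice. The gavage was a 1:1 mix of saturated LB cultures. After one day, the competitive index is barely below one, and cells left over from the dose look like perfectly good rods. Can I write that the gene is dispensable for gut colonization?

**Best answer:** You can't yet, because both observations come from saturated cultures. A mutant can make tidy rods at saturation and bulge or branch while growing. Its colonization defect can then be slight with resting cells and dozens of fold with dividing ones. Support for this is narrow, so check your own strain by imaging it and the parent in LB in both phases.

Then repeat the competition with two arms, harvesting both strains in log phase for one and in stationary phase for the other. Follow each strain's growth curve, check morphology at dosing, and keep handling and plated viable doses equal. Don't rely on regrowth in the gut, which may begin only after the worst stress has passed.

Calculate CI = output ratio / input ratio per mouse, using mutant/parent counts and the matching inoculum. Test log(CI) between arms. If they differ, describe the defect as dependent on inoculum phase, and use broth competition and short bile exposure to explore why.

For now, write: "With stationary-phase inocula, the mutant had a CI of X at 24 hours; exponential-phase inocula were not tested."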